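A placental biologist would naturally assume that beads against HLA-G collect only extravillous trophoblasts, the cells known for that marker. They also recover fragments of the placenta's outer layer, which stain weakly for it, although physical trapping may contribute. Each fragment holds many nuclei, so even a few can inflate hormone transcripts once everything is lysed together.

More generally, a marker's reputation doesn't guarantee what it collects, and a pooled measurement conceals who contributed.

**Worked case**

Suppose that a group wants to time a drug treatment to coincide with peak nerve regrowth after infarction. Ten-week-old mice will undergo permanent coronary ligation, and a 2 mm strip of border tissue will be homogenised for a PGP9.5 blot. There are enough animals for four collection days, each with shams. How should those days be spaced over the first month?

The schedule depends on a pooled signal having a single owner. If bulkier material also contributes, the curve will follow that material. Here the nerves correspond to the wanted trophoblasts and cardiomyocytes to the large fragments. The group could end up dosing at the peak of a muscle response, while nerves are actually being lost.

Unlike the placental case, this one has a settled cause: cardiomyocytes make PGP9.5 (UCHL1) themselves. Limited evidence puts their share at 70–85% in healthy mice, and they account for its rise after infarction. The blot measures innervation in neither the injured hearts nor the shams, and no size separation can clean up a homogenate.

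Days 3, 7, 14 and 28 make a reasonable first series, provided that the tissue is sectioned. Co-stain PGP9.5 with troponin T and tyrosine hydroxylase, set thresholds against myocyte staining in every group, and choose the dosing window from the density of fibres outside myocytes.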